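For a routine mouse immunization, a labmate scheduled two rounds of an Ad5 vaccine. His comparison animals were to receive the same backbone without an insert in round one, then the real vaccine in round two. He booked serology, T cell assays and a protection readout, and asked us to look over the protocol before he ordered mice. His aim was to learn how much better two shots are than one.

Most people would reach for the insert-free backbone, since it matches particle exposure. However, mice that have already seen Ad5 typically make weaker antibody and CD8 responses to its cargo, making two shots look too good. We advised adding a buffer-then-vaccine arm as the main reference. Two shots minus that arm answers his question, while backbone-first minus that arm reveals what the vector did. Suppression is not universal across laboratories, and Friend virus antibodies sometimes rise for unknown reasons, so he should test both directions for each of his three readouts.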